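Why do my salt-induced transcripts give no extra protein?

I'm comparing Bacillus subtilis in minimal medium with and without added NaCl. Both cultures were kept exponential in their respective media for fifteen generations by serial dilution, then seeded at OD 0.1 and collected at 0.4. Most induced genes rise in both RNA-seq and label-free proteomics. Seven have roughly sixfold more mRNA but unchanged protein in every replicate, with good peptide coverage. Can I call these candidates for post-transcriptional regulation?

Yes, you can. With only two doublings in the final flask, the thing to check is where the seed cells came from. Had they come from stationary overnights, a quarter of your harvested biomass would date from that phase. An untreated overnight can induce a treatment's target genes, sometimes more strongly than the treated one does, so the control inherits stable protein that hides real induction.

Your cells, however, had already spent fifteen generations growing exponentially in their own media. That dilutes any stationary-phase protein over thirty-thousandfold before the final flask. The quarter they inherited was made under the same conditions as the transcripts you measured, so the two measurements can be compared directly.

Go ahead with the usual analysis. For each gene, subtract the mRNA log2 ratio from the protein log2 ratio, and test that difference against replicate variation, correcting for multiple comparisons. Report those that pass as candidates. Ribosome profiling and a protein half-life measurement would then help distinguish reduced translation per transcript from faster degradation.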